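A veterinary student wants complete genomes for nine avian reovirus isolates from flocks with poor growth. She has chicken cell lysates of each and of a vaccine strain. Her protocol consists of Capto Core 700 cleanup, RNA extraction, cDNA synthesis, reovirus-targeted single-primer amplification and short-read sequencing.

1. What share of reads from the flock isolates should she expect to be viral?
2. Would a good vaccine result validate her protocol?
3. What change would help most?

1. Abundant host RNA survives this cleanup and is amplified alongside the virus, so she should expect only around 1–5%.
2. It would not. Culture-adapted strains can give mostly viral reads while field isolates fail, possibly because their titers differ.
3. She should deplete rRNA before making cDNA, using DNA probes against chicken 18S, 28S and mitochondrial RNAs, followed by RNase H, DNase I and bead cleanup. This usually brings the share above 50%. The evidence is sparse, so she should confirm it by mapping pilot reads from her flock isolates.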